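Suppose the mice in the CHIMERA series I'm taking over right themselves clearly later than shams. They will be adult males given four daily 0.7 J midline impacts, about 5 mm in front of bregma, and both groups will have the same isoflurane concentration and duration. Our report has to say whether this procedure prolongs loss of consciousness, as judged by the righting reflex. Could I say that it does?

A reviewer's first thought would be lingering anesthetic, but equal exposure in the shams accounts for that.

Mine is that we're reading one response to an injury whose effects vary with location. Trouble comes when a response that tolerates a change of site is used to vouch for one that doesn't. Forward impacts like ours leave periorbital thresholds near sham, while bregma impacts lower them, and both slow righting. Calling our mice a headache model would therefore be unjustified.

But the report asks only about loss of consciousness, and I'll be measuring its accepted indicator directly. These mice may well have no allodynia, and that couldn't change how long they took to turn over. I'll keep the planned site, compare righting times with the mouse as the unit of analysis, and, given a clear delay, conclude that the procedure prolongs loss of consciousness.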